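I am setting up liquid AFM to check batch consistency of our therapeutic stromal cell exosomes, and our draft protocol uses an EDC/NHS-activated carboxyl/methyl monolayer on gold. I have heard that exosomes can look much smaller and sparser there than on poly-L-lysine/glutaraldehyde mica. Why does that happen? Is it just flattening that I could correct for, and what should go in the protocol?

The reason hasn't been pinned down. The monolayer may break large vesicles, or it may just hold on to smaller ones. Some exosomes do lie flatter there, but correcting through volume still leaves their diameter at roughly half the mica value, and further from electron microscopy. Your batches could therefore look consistent while all being undersized.

Specify freshly cleaved mica with three 30-minute incubations, each rinsed with PBS: 0.01% poly-L-lysine, 0.2% glutaraldehyde, then 15 µL of product. Scan in PBS and report (D²H)^(1/3), with H as height and D as tip-corrected half-height width. Set your batch limits on that surface.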